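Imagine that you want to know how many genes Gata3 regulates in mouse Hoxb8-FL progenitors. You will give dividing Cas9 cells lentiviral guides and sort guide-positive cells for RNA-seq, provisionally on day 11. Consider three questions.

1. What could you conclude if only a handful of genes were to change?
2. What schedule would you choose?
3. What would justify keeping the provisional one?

1. Concluding that Gata3 regulates little could dismiss real targets. In these pools, its signature can be strong on days 3–5 and undetectable from day 7, so a sparse late result calls for an earlier repeat.

2. Collect on day 4 after infection. For an essential gene, day 2 would be workable.

3. Outcomes vary between laboratories, so you need your own comparison. Sort the same cultures on days 4 and 11, each against time-matched safe-locus controls. Keep day 11 if the response is undiminished, and otherwise use day 4.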